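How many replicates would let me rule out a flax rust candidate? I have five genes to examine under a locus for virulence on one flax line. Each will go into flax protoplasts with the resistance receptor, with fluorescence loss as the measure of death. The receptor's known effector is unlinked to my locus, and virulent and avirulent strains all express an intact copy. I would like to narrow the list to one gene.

What stands out is that your virulent strains still express an effector the plant can recognise. Something may be blocking the response, and no amount of replication will reveal that in wells where nothing triggers death.

Wheat mildew provides a precedent. Its recognised effector, AvrPm4, is largely conserved, while virulence maps to SvrPm4. One virulent isolate's SvrPm4 allele reduces AvrPm4-triggered death in protoplasts overexpressing Pm4b, and an avirulent isolate's allele does not. Neither kills with the receptor alone. I can't tell you that your locus acts this way, but you can test it.

Start by showing that receptor plus known effector lowers fluorescence in flax protoplasts compared with receptor only. Clone all five genes from both a virulent and an avirulent strain. Run each of the ten constructs with receptor alone and with receptor plus effector, using GUS plasmid to even out the DNA. Keep the pairwise negatives, and spend your replicates on asking whether a virulent allele restores fluorescence where its avirulent partner cannot.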